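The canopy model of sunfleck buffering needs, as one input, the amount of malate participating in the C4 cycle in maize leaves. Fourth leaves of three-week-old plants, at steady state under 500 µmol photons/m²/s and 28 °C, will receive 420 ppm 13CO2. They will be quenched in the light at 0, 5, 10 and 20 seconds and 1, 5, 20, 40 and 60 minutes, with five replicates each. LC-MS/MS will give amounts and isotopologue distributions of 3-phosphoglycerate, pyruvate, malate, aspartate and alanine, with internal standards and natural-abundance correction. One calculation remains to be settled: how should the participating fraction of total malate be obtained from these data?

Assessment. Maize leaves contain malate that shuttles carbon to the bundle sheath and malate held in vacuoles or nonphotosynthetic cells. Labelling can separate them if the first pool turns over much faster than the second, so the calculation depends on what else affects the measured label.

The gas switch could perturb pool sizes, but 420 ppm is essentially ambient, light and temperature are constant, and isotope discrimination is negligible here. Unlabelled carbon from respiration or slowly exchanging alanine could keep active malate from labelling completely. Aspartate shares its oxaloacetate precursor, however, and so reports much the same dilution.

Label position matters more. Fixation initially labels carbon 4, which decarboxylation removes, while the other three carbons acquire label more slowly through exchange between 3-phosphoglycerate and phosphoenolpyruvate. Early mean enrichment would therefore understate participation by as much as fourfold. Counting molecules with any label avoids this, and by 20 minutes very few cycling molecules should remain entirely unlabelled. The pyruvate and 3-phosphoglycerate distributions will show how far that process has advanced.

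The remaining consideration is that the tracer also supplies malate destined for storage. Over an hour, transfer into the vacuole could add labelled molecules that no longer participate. Would the late samples reveal this? A nonparticipating pool that labels over a few minutes would be saturated by 20 minutes, so even a flat plateau is only an upper bound. The separation has to be made in the first seconds, when aspartate can serve as a clock for cycling malate, assuming that both label at similar rates.

The percentage of unlabelled malate will therefore be regressed on that of unlabelled aspartate across individual samples from 0 to 20 seconds. The intercept is the malate left unlabelled when aspartate is fully labelled, so 100 minus the intercept is the participating percentage. This requires that unlabelled aspartate falls towards zero, which the later samples can confirm. Results differ between laboratories and the plateau's overstatement may be small, so both estimates will be compared in these leaves.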